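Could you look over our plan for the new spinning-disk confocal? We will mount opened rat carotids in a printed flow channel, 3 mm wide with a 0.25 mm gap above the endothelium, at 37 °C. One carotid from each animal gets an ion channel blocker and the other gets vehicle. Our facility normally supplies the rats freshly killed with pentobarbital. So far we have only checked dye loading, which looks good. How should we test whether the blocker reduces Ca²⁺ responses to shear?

The most important change comes before the tissue reaches your microscope. Some pentobarbital products, notably Pentoject, can nearly eliminate the flow response, and rinsing does not restore it. Pairing won't protect you, since both arteries share the exposure and your blocker would have nothing left to block.

1. Ask the facility to use a rising concentration of CO₂ at its approved fill rate. Have death confirmed by an approved method that leaves the neck intact, such as femoral exsanguination.
2. Write down the method and all drugs given. For any pentobarbital, get the brand, manufacturer, batch and excipients. Euthatal appears to preserve the response at the same dose, so the generic name tells you too little.
3. If injection is unavoidable, first compare flow responses after that exact product and after CO₂ in a few rats. Do this again whenever the product changes. The evidence is limited to one laboratory's work on young adult male rat carotids, so your own check matters.
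4. Make fresh physiological saline with 5 mM glucose and 2 mM pyruvate. Without pyruvate, expect to lose about a quarter of the peak.
5. Apply 2–2.5 dyn/cm² with no agonist present. Shear is 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and width w and gap h in cm. Taking η as 0.007, w as 0.3 and h as 0.025, a flow of 0.01 cm³/s (0.6 mL/min) gives about 2.2 dyn/cm². Almost every vehicle-treated cell should respond, and do so again 20 minutes later.
6. Give 100 nM acetylcholine separately, and report the percentage responding to each stimulus. If vehicle arteries fail both tests, look for damage or poor loading. If they fail only with flow, check the perfusion and then the euthanasia record, because suppressed tissue still responds to acetylcholine.

Start the blocker comparison once your vehicle arteries respond reliably to flow itself.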